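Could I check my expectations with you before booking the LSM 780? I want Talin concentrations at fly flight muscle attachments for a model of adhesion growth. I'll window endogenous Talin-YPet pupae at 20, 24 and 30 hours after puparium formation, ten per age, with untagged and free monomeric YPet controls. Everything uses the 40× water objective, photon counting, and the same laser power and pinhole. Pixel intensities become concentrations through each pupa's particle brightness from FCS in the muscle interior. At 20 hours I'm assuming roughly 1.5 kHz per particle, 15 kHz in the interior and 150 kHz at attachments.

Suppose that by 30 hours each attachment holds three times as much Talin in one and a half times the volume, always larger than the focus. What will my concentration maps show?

Besides counting photons, your detector goes briefly blind after each one, so a calibration from the dim interior could underestimate bright attachments. However, three times the Talin in 1.5 times the volume only takes you from 150 to 300 kHz. With a dead time of roughly 30–70 ns, you would lose about 1–2% there. Serious compression needs megahertz rates.

The laser also bleaches YPet, particularly while parked for FCS. Diffusion replenishes interior Talin, so this should be minor if you image first and reject drifting traces. The tag also counts Talin chains, whereas FCS counts moving particles, so dimers could make absolute concentrations up to twofold low. Your monomeric YPet brightness lets you check and correct this at each age.

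Your maps should show attachments about twice as concentrated at 30 hours, occupying 1.5 times the volume. Because they exceed the focus, their central pixels report concentration, and the threefold increase appears only after integrating over the volume. Expect about 10 particles per focal volume in the 20-hour interior, with attachments rising from 100 to 200. For a rough 0.3 fL focus, which you should calibrate, that means 55 nM inside and 0.55 rising to 1.1 µM at attachments, before any dimer correction.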